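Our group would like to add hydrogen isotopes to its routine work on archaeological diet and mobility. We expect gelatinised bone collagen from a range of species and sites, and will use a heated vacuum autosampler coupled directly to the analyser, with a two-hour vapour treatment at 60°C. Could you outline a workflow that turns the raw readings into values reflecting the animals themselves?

Build the workflow around measuring how much hydrogen exchanges in every sample. The standard 17–25% can badly overcorrect, because at your settings mammal, bird and fish collagen from hyperarid deposits shows approximately 6%. Agreement between laboratories is mixed, and other burial environments may behave differently, so use this as your starting procedure and verify it locally.

1. Prepare duplicate 0.3–0.4 mg capsules, plus open keratin and caffeine controls and sealed water references.
2. Assign the duplicates to two waters separated by about 1000‰.
3. Flush each load for 20 minutes or more at 200 mL/min, evacuate, equilibrate, dry and analyse, keeping air out throughout.
4. Declare a fractionation factor α and compute f = Δcapsules / (αΔwaters).
5. Report (δtotal − fδe) / (1 − f), where δe = α(δwater + 1000) − 1000.

During setup, give replicates of three collagens a hotter or longer treatment with the same drying. If f goes up, first try more time for samples and standards until it stabilises. If fractions and corrected values hold within error, adopt the two-hour routine with sample-by-sample corrections.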